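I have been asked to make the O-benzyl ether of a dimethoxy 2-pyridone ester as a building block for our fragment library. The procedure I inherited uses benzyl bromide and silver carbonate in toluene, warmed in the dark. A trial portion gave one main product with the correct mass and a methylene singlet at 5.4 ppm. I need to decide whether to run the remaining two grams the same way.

Is there any reason to doubt that silver sends this group to oxygen? I would doubt it with chloromethyl ethyl ether. With methoxy pyridones, that reagent can react entirely at nitrogen under silver carbonate, and less polar solvents lean the same way. The resulting compound can even colour normally with LDA and then fail to add to a ketone. For that protection I would start with DIPEA in DMF. The suspected explanation, still unproven, involves the oxocarbenium character of chloromethyl ethers and the lability of their acetal products.

My electrophile is benzyl bromide, however. It is an ordinary alkyl halide, has no oxygen on the reacting carbon and forms no acetal. The familiar silver rule applies, and toluene is a suitable solvent, so I have no reason to change the conditions.

I will run the two grams as written, follow conversion by TLC, filter off the silver salts through Celite and purify on silica. After recording the usual proton and carbon spectra, I will submit the O-benzyl ether to the library.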